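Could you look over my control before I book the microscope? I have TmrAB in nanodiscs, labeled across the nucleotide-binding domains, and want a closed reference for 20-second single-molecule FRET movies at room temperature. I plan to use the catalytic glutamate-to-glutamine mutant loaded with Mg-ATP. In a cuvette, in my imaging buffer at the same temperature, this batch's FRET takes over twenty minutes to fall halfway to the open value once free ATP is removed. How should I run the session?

Go ahead with the mutant. This mutation makes a poor reference when the domains separate without hydrolysis during the recording, as in MRP1, where mutant and wild type both reopen in roughly half a minute. Your cuvette decay already measures persistence, because molecules that release their ATP cannot reload. With that half-life, only about one percent will open during a movie, so you need no alternative trap.

Load with Mg-ATP as before, keep it in the imaging buffer, and record several fields. Fit the high-FRET peak and use it as your closed reference.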